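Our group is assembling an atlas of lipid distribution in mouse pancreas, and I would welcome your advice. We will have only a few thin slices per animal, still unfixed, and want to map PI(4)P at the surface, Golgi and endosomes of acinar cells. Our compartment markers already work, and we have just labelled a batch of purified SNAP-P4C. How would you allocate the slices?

Your reagent is a recombinant probe, so each slice can serve all three compartments. Allocating separate digitonin and saponin slices is an antibody requirement that would forfeit within-cell comparisons.

Use 37°C fixative containing 4% paraformaldehyde and 0.2% glutaraldehyde. Quench, chill, then apply 500 nM probe in 0.5% saponin with 5% BSA for 45–60 minutes on ice. Finish with cold washes and post-fixation.

Thin tissue does stain, but simultaneous detection rests mostly on qualitative HeLa observations. Verify each pool in pilot slices using your markers and PI4-kinase inhibitors applied before fixation.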